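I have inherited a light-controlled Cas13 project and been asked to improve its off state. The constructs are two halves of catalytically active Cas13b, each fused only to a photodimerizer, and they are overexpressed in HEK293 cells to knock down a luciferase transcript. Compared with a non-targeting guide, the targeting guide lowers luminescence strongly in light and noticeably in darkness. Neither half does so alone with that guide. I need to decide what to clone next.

If this were an editor carrying intact hyperactive ADAR2, I would suspect the deaminase first, since it can change a reporter without guide or reassembly. But these fusions contain no deaminase. Knockdown needs the targeting guide and both nuclease halves, so the ordinary explanation of reassembly in darkness fits. I will clone alternative split sites and a weaker dimerizer, measure each against its non-targeting control in light and darkness, and keep the pair with the least dark knockdown that still works well when illuminated.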